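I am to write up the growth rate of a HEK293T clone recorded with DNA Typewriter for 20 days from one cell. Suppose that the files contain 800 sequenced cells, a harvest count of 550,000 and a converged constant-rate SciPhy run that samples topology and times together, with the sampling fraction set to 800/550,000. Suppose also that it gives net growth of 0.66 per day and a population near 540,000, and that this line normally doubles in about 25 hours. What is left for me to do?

The fixed fraction catches my eye. In constant-rate fits to HEK293T Typewriter data, setting it to the counted value lowers growth by around a sixth and leaves the implied population roughly ten times too small. Estimating the fraction closes that gap. The larger hazard is re-dating a frozen UPGMA tree, which more than doubles growth. I'll go through the run with both in mind.

First, I need to know where the branching times come from. This run samples them along with the topology, so the re-dating problem doesn't apply.

Second, I'll make sure that the quoted rate is birth minus death, and that the origin is at 20 days, since my arithmetic uses both.

Third, I'll recompute the population. The product rT is 0.66 × 20 = 13.2, and exp(13.2) is about 540,000. That is within 2% of the 550,000 cells counted.

Fourth, I'll ask whether this comparison would reveal a shortfall. The count alone corresponds to ln(550,000)/20, or about 0.66 per day. A rate one sixth lower would be 0.55, which implies exp(11), or about 60,000 cells. I could hardly miss that, and the fit shows nothing like it.

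Fifth, I'll convert to a doubling time. Dividing ln(2) by 0.66 gives 1.05 days, or about 25 hours, which is normal for this line. The model has just one rate for the whole culture, so there is no separate early period in which unrealistically fast growth could be making up the total.

The purpose of freeing the fraction would be to get a rate consistent with the culture, and this rate already is. I don't need to explain why this clone shows no shortfall in order to use it, and a rerun could take up to about two weeks.

I'll keep the fraction fixed, state its value in the methods, and report 0.66 per day with the run's credible interval, alongside the count and the doubling time.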